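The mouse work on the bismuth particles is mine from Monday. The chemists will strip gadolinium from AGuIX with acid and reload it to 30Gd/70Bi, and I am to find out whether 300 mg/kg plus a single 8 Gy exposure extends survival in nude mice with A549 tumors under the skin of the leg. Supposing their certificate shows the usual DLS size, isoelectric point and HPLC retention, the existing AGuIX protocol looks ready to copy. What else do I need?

I can't copy the waiting time. In this model, the exchanged particle circulates longer, accumulates more in liver and sits in tumor for about a day, while plain AGuIX washes out in hours. Nothing on that certificate reveals the difference. With the old interval, I would be irradiating a leg with plenty of metal still circulating through it, and heavy elements boost dose in healthy tissue too.

So my first request is for 24 tumor-bearing mice plus uninjected controls. That covers both particles, given intravenously at 300 mg/kg, with three mice each at 1 hour, 4 hours, 24 hours and 7 days. I'll take blood, tumor and major organs, weigh them, microwave-digest them in 69% nitric acid and read gadolinium and bismuth by ICP-MS.

I want the point where blood has emptied and tumor is still well loaded. Whether waiting beats earlier irradiation is unsettled, but it gives me a workable schedule. I expect that point at around 24 hours, so I'll reserve next-day slots for the bismuth arm and fix the hour from its curves.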